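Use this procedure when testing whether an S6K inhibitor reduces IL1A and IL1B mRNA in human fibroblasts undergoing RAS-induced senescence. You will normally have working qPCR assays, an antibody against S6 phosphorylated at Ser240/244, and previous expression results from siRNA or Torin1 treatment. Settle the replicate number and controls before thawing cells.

1. Take the expected effect from the same compound and transcripts, or provisionally assume 20% and allow for no detectable change. Knockdown and Torin1 results promise too much.

2. Do not raise that expectation after a convincing blot. LY2584702 blocks S6 phosphorylation with little cytokine reduction, while single-kinase knockdown reduces cytokines with little phosphorylation change.

3. Split pilot inductions between vehicle and drug to cancel shared variation. Record s, the standard deviation of paired ΔCt differences.

4. For a fractional reduction r, calculate δ = −log2(1 − r) and run about 9.5(s/δ)² + 3 pairs. This provides 80% power at two-sided α = 0.025 per gene.

5. Run 2 µM LY2584702 beside 25 nM Torin1 and S6K1/2 knockdown, replacing drugs every two days. Working positive controls make a weak response believable, although it cannot prove S6K unnecessary.

6. Verify reduced phospho-S6, retained phospho-4EBP1 and continued arrest to show that the drug behaved as intended.

7. Pilot other compounds, cells or triggers separately, because the evidence comes from one inhibitor in one model.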